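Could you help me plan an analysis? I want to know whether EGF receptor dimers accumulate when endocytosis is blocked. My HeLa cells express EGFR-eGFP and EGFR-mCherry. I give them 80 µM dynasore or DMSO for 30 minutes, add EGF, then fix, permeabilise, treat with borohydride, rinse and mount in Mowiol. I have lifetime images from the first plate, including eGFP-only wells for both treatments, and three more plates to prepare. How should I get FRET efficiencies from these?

Most people would compare each sample with its treatment-matched donor-only well and trust any drug effect to cancel. Here it will not. Dynasore emits in green and red, can survive all your processing, and can spread through the Mowiol. It can pull eGFP's apparent lifetime from about 2 ns to about 0.7 ns, resembling 65% FRET where dimers might give 10%.

The measured lifetime is approximately (1 − f)τcell + fτdrug, where f is the drug's share of photons. Because f changes with expression and donor quenching, matched wells carry different errors. Hold the remaining plates and do the following.

1. Take cell-free wells, untransfected cells and donor-only cells through to mounting, with dynasore or DMSO. Image both channels at your usual settings and delay.
2. Examine the raw images before masking or background subtraction. Look for glow between cells and a shortened donor-only lifetime.
3. Estimate f as drug-dependent counts in untransfected cells divided by total counts in expressing cells. The predicted bias must be well below your expected effect. Just 15% of photons at 0.7 ns imitates 10% FRET.
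4. If dynasore fails, use dominant-negative dynamin, knockdown or another inhibitor tested likewise. Accept extra washing or fitting a measured background decay only if it restores the DMSO donor-only lifetime. Where drug light dominates, report FRET as unmeasurable.
5. Include donor-only wells in every row, since baselines vary. Calculate E = 1 − τDA/τD from that row's lifetimes with and without acceptor.
6. If possible, excite eGFP with polarised light and measure mCherry-channel anisotropy, r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), where G balances parallel and perpendicular detection. Real FRET lowers both readouts. A shorter lifetime with higher anisotropy is probably an artefact.
7. Confirm that EGFR internalisation really is blocked.

Evidence for this interference is limited to fixed cells and the remedies are unproven, so let your own blanks decide.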